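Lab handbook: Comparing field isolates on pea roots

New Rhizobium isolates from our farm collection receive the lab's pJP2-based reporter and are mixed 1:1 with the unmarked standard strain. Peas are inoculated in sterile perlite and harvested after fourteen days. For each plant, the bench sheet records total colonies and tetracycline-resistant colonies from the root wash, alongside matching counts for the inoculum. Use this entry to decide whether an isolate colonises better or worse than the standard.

An index taken straight from the sheet can label a good coloniser as poor. A minority of wild isolates shed this plasmid despite its par genes, and their plasmid-free cells get scored as the standard. Losing half creates a false threefold deficit.

1. Passage every marked isolate for about 20 generations without antibiotic, plate nonselectively, and patch at least 100 colonies onto tetracycline. Stability in one strain does not establish it in another.
2. Determine the resistant fraction, r, from singly inoculated peas on day fourteen, because broth may not predict roots. Skip correction if r is near 1.
3. Otherwise, fingerprint sensitive colonies from mixed plants, because either strain could have produced them.
4. If you cannot, divide resistant counts by r before subtracting from totals. This approximately restores the misassigned cells.
5. Report [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are corrected harvest and inoculum shares, to allow for uneven mixing.
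6. Check nodule occupancy, since high occupancy with low counts hints at loss.
7. Retest very unstable isolates with a chromosomal marker validated against the parent, because large corrections are unreliable.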